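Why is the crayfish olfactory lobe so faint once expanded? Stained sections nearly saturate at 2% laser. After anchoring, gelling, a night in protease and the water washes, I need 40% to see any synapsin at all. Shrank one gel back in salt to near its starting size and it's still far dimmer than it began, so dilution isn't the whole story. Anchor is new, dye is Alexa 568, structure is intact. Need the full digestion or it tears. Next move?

Most likely the protease is cutting the dye-bearing antibody fragments loose from their anchors, and they are washing out. Alexa 568 normally survives gelation well, and your shrunken gel points to real loss. Since you need the full digestion, I would stain again afterwards, as surviving epitopes or primary fragments may still bind fresh antibody.

1. Stain, anchor, gel and digest as before, or use a gel you already have.
2. Wash out the protease thoroughly with several long PBS washes, so that it can't attack the antibodies.
3. Repeat the synapsin primary at its original concentration and duration, typically two days at 4 °C.
4. Wash, then give the secondary two days at 1:250 and 4 °C. Wash and expand.

This can substantially brighten insect brain sections but is less certain in crayfish or with harsher digestion, so compare with once-stained, secondary-only restained and no-primary gels at matched settings.

Alongside that, image one conventionally stained section at identical settings after anchoring, gelation and digestion, allowing for swelling. A big drop at digestion confirms poor retention. In that case, check the anchoring conditions too, because even new reagent fails if it is diluted early or meets Tris, glycine or blocking protein. For Acryloyl-X, use 0.1 mg/mL freshly diluted, overnight, and try 0.2 mg/mL in parallel, watching for tearing. A drop at gelation instead suggests radical damage, which late labelling also avoids.

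If restaining adds little, use a biotinylated secondary before anchoring. After digestion and washing, block, then incubate overnight with Alexa 568 streptavidin at about 2 to 10 µg/mL, longer for thick gels. Biotin on unanchored fragments will still be lost, but what remains can recruit streptavidin carrying several dyes. Include a no-primary control for endogenous biotin.

If that is still too dim, use tyramide amplification before anchoring. It deposits much more label on tissue proteins, at some cost in sharpness. Staining for synapsin after SDS and heat denaturation is another option, but only if a trial piece expands without tearing.

Even perfect retention leaves the dye about 64 times more dilute at fourfold expansion, so judge success by signal over background. A high numerical aperture water objective, with the tissue side against the coverslip, will help you collect what is there.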